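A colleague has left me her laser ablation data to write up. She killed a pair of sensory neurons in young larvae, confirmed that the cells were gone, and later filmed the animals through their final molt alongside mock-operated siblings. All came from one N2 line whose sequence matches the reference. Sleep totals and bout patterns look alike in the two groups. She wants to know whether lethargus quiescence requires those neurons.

Could anything inherited be hiding an effect? I would worry about that with a separately maintained mutant such as the ceh-17(np1) stock, where fln-2(ot611) or another passenger variant covers up lost sleep until the strain is outcrossed. Here, though, both groups are siblings from one verified wild-type line, and a laser made the lesion. There is nothing to cross away.

I will compare ablated and mock animals directly, using per-worm measurements. If the confidence intervals exclude a meaningful loss, I will write that these neurons are not required under her conditions.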